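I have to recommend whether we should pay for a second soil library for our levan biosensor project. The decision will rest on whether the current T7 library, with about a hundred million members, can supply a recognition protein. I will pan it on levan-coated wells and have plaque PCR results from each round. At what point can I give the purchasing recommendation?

I can't justify a replacement from blank plaques at round three or four. A fucose-binding clone at one in 10⁸ needs at least six rounds on mucin to reach about 10%, and earlier picking probably misses it. Levan's rate isn't established, though eight rounds can recover real levan binders. I'll spike a known binder into insertless phage at several ratios, including one in 10⁸, and track its rise to 10% under my protocol. The purchase waits until I've run eight rounds, more if the control needs them, and tested any recurring clones as purified proteins.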